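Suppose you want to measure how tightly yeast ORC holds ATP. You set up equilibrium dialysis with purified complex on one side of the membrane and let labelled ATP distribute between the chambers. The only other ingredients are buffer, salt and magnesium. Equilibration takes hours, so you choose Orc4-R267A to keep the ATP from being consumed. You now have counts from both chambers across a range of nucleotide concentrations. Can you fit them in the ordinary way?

Yes, you can. This mutant misleads us when we assume that it binds origins normally, because in stringent gel shifts ATP fails to strengthen its hold on DNA. For that job we would choose wild type with ATPγS. But look at what is in your chambers. There is no DNA, and the mutant still binds ATP. So subtract the free nucleotide concentration from the total on the protein side, fit bound = capacity × free/(Kd + free), and report the result as the ATP affinity of the mutant complex.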